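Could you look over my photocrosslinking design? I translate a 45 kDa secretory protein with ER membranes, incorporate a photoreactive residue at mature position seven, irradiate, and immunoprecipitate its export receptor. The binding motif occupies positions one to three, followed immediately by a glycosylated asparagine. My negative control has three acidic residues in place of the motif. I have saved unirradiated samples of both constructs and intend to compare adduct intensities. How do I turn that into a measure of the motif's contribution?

First establish whether both probes carry the glycan. Wild type can be glycosylated while able to bind its receptor co-translationally, yet your acidic replacement may prevent glycosylation without disturbing cleavage or the sequon. Removing a nearby glycan can itself strengthen crosslinking, so your comparison could mix two effects. Labs report mixed results, and some acidic mutants stay glycosylated, so test yours.

Change the acceptor asparagine to glutamine in both probes, and also make a glycan-free, cleavage-blocked construct. Run all five unirradiated, with and without proteinase K, until the 26 kDa marker leaves the gel. Read the protected bands.

If the acidic probe aligns with both cleavable glutamine constructs, 2–3 kDa below wild type, it is cleaved but unglycosylated. If it sits above its own glutamine version, it has a glycan. Should those standards disagree, use the uncleaved construct to distinguish charge effects from failed cleavage. Confirm with Endo H, which shifts only glycosylated bands.

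If the glycan is missing, verify that glycan-free wild type still binds. Then compare crosslinking between the two glutamine probes, normalized to protected cargo.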